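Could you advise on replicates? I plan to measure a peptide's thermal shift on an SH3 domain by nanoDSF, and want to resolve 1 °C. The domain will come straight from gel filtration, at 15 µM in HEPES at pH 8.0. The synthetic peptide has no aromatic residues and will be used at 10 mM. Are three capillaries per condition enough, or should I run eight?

Every capillary will draw on the same two stocks, so whatever travels in them is repeated too. A hidden binder that steadies the fold gives an error that averaging never shrinks. Metal on your domain could raise the baseline, while a 0.1 mol% metal impurity in the peptide would supply 10 µM and could pass for peptide binding.

Ordinary proteins can collect metals such as zinc and may melt higher for it, so spend the extra capillaries on four conditions in triplicate: untreated and Chelex-treated, each with and without peptide. Treat protein, buffer and peptide separately for an hour with buffer-equilibrated resin at about 50 mg/mL. Remove it, then recheck pH and concentrations. Suspect metal if untreated samples melt clearly higher, and calculate your shift from the treated pair.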